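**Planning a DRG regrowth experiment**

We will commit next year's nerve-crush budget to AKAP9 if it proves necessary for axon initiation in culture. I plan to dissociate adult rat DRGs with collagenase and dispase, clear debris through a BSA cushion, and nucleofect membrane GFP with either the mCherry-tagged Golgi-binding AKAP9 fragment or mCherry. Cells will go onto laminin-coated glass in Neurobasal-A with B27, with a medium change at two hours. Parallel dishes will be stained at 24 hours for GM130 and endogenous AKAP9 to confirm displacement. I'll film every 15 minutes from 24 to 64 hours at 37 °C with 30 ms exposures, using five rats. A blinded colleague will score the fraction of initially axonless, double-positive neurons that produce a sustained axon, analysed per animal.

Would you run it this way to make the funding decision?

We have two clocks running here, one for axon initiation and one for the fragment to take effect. They fit reasonably well, since these neurons typically initiate at 24–30 hours and we check displacement at 24. We should also ask how long a neuron stays healthy while making the fragment. General principles cannot tell us, but limited experimental evidence on this construct indicates that prolonged expression reduces viability in adult rat DRG neurons. It serves for staining at 24 hours and brief movies at around 36, but not for recordings out to 64. The exact limit is uncertain, and weak or inducible expression might behave differently.

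Our plan uses continuous expression over the long window, so dying neurons could be scored as failing to initiate and win the budget for AKAP9. Counting deaths in each arm would reveal this.

I would replace the fragment with BFP-marked AKAP9 CRISPR knockout and a non-targeting control, using 0.5–1 µg per plasmid before plating. It acts quickly enough for our filming schedule. We should verify protein loss at 48 hours and require matched survival before committing the money.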